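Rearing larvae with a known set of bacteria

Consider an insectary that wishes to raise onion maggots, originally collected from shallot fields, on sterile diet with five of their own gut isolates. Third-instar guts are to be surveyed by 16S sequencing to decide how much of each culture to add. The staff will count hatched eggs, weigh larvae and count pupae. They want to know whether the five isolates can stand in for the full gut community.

A common instinct is to survey RNA, since DNA also counts dead cells, but in onion maggots this yields a harmful recipe. Expect only about a quarter of normal survival, which is worse than rearing without bacteria. Mixed in DNA-based proportions, the same strains sustain normal survival. The proportions are responsible, possibly through an excess of the leading strain or through changes among the minor ones.

The insectary should therefore survey DNA. Each isolate is grown alone, adjusted to a density guided by plate counts of the feeding substrate, and added by volume according to its share. One working recipe combines the maggots' own Providencia, Lampropedia, Lactococcus, Koukoulia and Brucella isolates at 60:15:20:1:4. Each suspension contains 10^7 CFU/mL in PBS, and 1 mL of mixture treats 100 sterilized eggs.

Findings on DNA versus RNA vary among laboratories, so rear natural-community and germ-free larvae alongside. Disregard hatch, which stays normal even when a mixture is harmful. Survival below the germ-free level signals harm. Put the mixture into routine use if survival and weight match the natural group, and reformulate it if they do not.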